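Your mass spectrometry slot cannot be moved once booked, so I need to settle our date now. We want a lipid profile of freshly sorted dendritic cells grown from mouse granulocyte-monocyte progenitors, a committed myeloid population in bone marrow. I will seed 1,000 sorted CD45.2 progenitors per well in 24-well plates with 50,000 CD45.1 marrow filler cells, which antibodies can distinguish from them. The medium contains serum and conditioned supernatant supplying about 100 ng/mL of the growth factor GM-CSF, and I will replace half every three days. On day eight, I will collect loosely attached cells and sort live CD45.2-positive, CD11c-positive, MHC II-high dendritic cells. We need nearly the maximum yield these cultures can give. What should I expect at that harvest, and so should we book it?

Your yield depends on when these progenitors finish expanding and become MHC II-high. Committed sounds as though it should mean quick, but it describes their fate rather than their speed. They still divide extensively, and in GM-CSF much of their early output is neutrophils. Their monocytic descendants must then acquire CD11c and raise surface MHC II before entering your gate. The familiar harvest at six to eight days comes from whole marrow, where monocytes and dendritic precursors further along that path supply an early wave. Your sorted cells could therefore still be building towards their peak on day eight.

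That lag would be easy to miss, because the fillers contain those faster precursors and start at fifty times the number. A well could be full of convincing dendritic clusters that are nearly all CD45.1. Your sort will exclude them, so they pose little threat to purity, but a healthy-looking culture would say little about your yield.

Could the progenitors instead peak early and run out of support? Half changes every three days replenish nutrients, and 100 ng/mL is several times the usual GM-CSF dose, so I doubt starvation will set the date. Continued feeding should, if anything, sustain later output. Macrophages could also inflate the count, since they express CD11c in these cultures, but they tend to adhere and carry less MHC II. Your collection method and gate should remove most of them.

On day eight I would expect some CD45.2 dendritic cells among many granulocytes and immature monocytic cells, with a real risk of falling well short of maximum yield. I am moderately confident that the peak comes later, perhaps late in the second week or beyond, though I cannot name the day. Please don't book yet. Run one pilot under identical conditions, counting absolute numbers of your gated cells in replicate wells every two or three days from day six until they decline, allowing three to four weeks, and book for that peak.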